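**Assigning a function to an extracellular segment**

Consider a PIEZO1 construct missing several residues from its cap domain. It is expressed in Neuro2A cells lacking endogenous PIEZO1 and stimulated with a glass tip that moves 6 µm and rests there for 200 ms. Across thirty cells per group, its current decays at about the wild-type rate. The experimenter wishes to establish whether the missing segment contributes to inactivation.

The tip rests at a fixed distance, which means that force is uncontrolled. An indented cell can shed more than half of the force within the time such currents take to decay. Channels probably deactivate as a result, so a construct that barely inactivates may still look normal. A larger sample would retain the same bias.

The essential measure is to examine apparently normal constructs by pressure clamp, alongside matched wild type.

1. Form cell-attached patches in a high-potassium bath, which zeroes the resting potential, and hold at −60 mV.
2. Deliver 500 ms suction steps, increasing by 5 mmHg to about −80 mmHg. Apply +5 mmHg for one second before each, and allow about ten seconds for recovery.
3. Fit the normalised peaks with I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 gives half activation and k is the slope factor. This reveals shifts in sensitivity.
4. Select three near-saturating pressures, usually −50 to −60 mmHg. Average peak divided by end-of-step current across them and compare the groups statistically. Expect roughly 5 for wild type and nearer 2 with impaired inactivation.
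5. Measure availability, since patches also adapt. Record a −60 mmHg response, allow recovery, and repeat it directly after 500 ms at −20 mmHg. Divide the second peak by the first. Wild type loses about half, whereas channels that merely deactivated respond again.
6. Apply trains of six 250 ms pulses at −60 mmHg, with gaps from 50 to 1000 ms in different trains. Peaks that fail to shrink indicate little inactivation or very fast recovery.

Inactivation is normal only if both decay and availability match the control. State the stimulus in the conclusion, because indentation and stretch may engage different gating pathways. The role of deactivation is inferred and laboratories' results differ, so verify any discrepancy by testing the same constructs both ways.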